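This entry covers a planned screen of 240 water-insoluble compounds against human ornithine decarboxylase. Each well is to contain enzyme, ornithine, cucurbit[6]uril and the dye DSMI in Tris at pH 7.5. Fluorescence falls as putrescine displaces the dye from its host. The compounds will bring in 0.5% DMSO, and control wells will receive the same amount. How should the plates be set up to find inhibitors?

React and detect separately. At 0.5%, DMSO dims this reporter and erases most of the assay window, which matched controls cannot restore.

1. Preincubate 1 µL of stock with 99 µL of enzyme (178 ng/mL) for 15 minutes at 37 °C, allowing inhibitors to bind.
2. Add 100 µL of 200 µM ornithine at 37 °C to start the reaction.
3. Transfer timed 2 µL samples into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI. This lowers DMSO to 0.005%, restoring the window.
4. Read after more than 10 minutes in darkness, and screen if the Z-factor exceeds 0.5.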